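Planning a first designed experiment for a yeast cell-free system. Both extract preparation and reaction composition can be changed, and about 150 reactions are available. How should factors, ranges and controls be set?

Use a split-plot design in two rounds, because extracts are laborious to make while reaction composition is easy to vary. Allow roughly 20 reactions for range finding, 80 for screening and 50 for refinement and confirmation.

Titrate magnesium first with each energy source, since its narrow optimum can hide everything else. Choose ranges whose extremes still give measurable signal. For a coupled system, reasonable starting points are 4 to 8 mM magnesium, 80 to 160 mM potassium glutamate and a fourfold span of template. Make energy source the fourth factor, comparing creatine phosphate plus kinase with fructose-1,6-bisphosphate (FBP), each at 20 mM.

Vary just two preparation factors. Make one harvest density or lysis intensity, at levels either side of your current practice, and the other whether you desalt. Gel filtration or dialysis probably removes small molecules needed to use FBP, so do its range finding in crude extract. In Pichia, FBP can lose to creatine phosphate in desalted extract yet beat it in crude, though this may not hold for your yeast. Don't rely on adding back NAD and phosphate, and note that NAD can lower yield in crude extract.

Make all four preparation combinations twice from independent cultures. Test each of these eight extracts with an eight-run half fraction of the four reaction factors plus two centre points, one per energy source, giving duplicate extracts complementary halves. If eight preparations are too many, make four and desalt half of each, keeping the replication.

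Reserve a few reactions per round for no-template blanks and a frozen reference extract, and randomise well positions. Analyse log signal with extract batch as a random effect, since wells sharing an extract don't replicate its preparation. Include the interaction between desalting and energy source, and choose them as a pair. Then refine the two strongest reaction factors and the energy source concentration (15 to 35 mM creatine phosphate or 20 to 40 mM FBP) with a small central composite design, and confirm against your starting recipe using fresh extract.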